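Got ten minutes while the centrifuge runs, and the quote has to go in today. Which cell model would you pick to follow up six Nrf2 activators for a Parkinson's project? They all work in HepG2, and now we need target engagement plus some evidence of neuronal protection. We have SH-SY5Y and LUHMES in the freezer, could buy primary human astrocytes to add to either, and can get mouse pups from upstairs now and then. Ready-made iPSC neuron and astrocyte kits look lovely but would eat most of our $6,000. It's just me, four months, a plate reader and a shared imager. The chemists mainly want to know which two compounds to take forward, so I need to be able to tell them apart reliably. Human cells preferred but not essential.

I'd use differentiated LUHMES with primary human astrocytes, and skip the iPSC kits. LUHMES are dopaminergic and ready in about a week, while astrocytes supply much of the Nrf2 response that protects neurons. Get a quote for two or three vials from one lot, plus astrocyte medium, Neurobasal and B-27, and keep at least half your budget for assays.

Rank all six in astrocytes in their own medium first, using eight-point curves for NQO1 activity and viability at 24 to 48 hours, in three independent runs. Confirm with NQO1 and GCLM qPCR. Potency and the margin to toxicity should separate compounds more reliably than survival will.

Choose the coculture medium early, because the usual LUHMES base, Advanced DMEM/F12, can raise astrocyte Nrf2 enough to hide Keap1-directed activators entirely. Compare astrocyte NQO1 with vehicle and 10 to 100 nM CDDO-Me in astrocyte medium, LUHMES medium and Neurobasal with B-27. Neurobasal is the better bet, but confirm LUHMES differentiation and NQO1 induction in coculture.

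Then take the best three or four into coculture. Pretreat for 24 hours, add MPP+ titrated in that medium to kill about half the neurons (try 1 to 30 µM for 48 to 72 hours, going higher if needed), and image TUJ1-positive neurons, since whole-well viability includes the astrocytes.

If coculture isn't reproducible by week eight, use astrocyte-conditioned medium on LUHMES, made in a base that preserves induction. Mouse astrocytes are a cheap backup if the human lot disappoints.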